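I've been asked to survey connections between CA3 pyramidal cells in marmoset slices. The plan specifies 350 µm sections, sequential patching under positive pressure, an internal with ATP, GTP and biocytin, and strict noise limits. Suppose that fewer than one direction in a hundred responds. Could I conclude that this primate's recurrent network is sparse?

I'd never see a synapse that my equipment hadn't had a chance to affect. When observing means exposing living material to something, even the baseline is a treated sample, and it needn't look sick. I remember that probes for the lipid PI3P tie it up and scatter a cell's recycling compartment, while cargo release carries on as usual.

My exposure is the internal puffed out on approach, and low noise would be my false reassurance. Silenced synapses would look like missing ones.

In rat CA3, recording itself can mask connections, possibly through spilled ATP and GTP: 1% or less turns up, against 4–5% with nucleotide-free pipettes or voltage imaging. That evidence is limited, and marmosets may differ, so I can't just multiply.

I could report only a detection rate, with the solution stated. To go further, I'll interleave ATP/GTP-free and standard internals in separate slices, about 500 directions each, checking for rundown. If the nucleotides are hiding connections, the slices without them should yield more.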